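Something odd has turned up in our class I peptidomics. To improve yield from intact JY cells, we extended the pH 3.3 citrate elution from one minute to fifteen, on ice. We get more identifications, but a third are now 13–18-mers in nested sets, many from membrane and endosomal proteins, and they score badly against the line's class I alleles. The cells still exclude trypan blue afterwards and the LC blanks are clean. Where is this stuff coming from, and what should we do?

These are almost certainly HLA class II ligands. JY carries abundant DR, DQ and DP, and nested 13–18-mers from membrane and endosomal proteins are their signature. Class I releases peptide within about a minute at pH 3.3, while class II largely resists such brief washes. However, about 20 minutes on ice at pH 3.1 can strip class II epitopes from living B-lymphoblastoid cells, and your conditions are close to that. That loss is defined by T cell recognition, so peptide release still needs confirming. Lysis or surface proteolysis is less likely, given the intact cells and source proteins.

You can check with the data you have. Run the long peptides through NetMHCIIpan against JY's class II alleles, cluster them with GibbsCluster, and look for CLIP from invariant chain. Shared nine-residue cores with matching motifs would make a strong case. If those are absent and cleavage preferences dominate the ends, suspect proteolysis and add inhibitors, including pepstatin.

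For class I work, go back to one minute and gain yield through more cells or pooled elutions from fresh batches. Compare 1, 2, 5 and 15 minutes, counting predicted 8–11-mer binders rather than total identifications, to see whether longer treatment buys anything. Spin the cells out promptly, since centrifugation time counts as acid exposure. If you need cleaner material, use W6/32 immunoprecipitation, accepting that it also captures intracellular class I.

The existing runs are still usable. Filter by length and motif, recalculate the FDR for that subset, and watch for short members of nested sets masquerading as class I ligands.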